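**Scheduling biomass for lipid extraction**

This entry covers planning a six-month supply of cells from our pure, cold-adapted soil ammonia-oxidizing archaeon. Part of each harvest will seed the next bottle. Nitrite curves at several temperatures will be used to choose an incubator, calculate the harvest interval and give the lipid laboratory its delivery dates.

The temperature giving such an archaeon's steepest first nitrite curve can give slower rates with each reseeding.

1. Passage cultures at that temperature and the next warmer one, initially three passages in total, because first-batch rates can promise harvests that never arrive.
2. Reseed with 20% v/v at 600–700 μM nitrite, so that passages are comparable.
3. Compare slopes of ln(nitrite) against time, moving cooler if they keep falling, since a fixed schedule needs a steady rate.
4. Choose the fastest stable temperature. Each cycle needs fivefold regrowth, so space harvests by ln(5) divided by that slope, plus any lag.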